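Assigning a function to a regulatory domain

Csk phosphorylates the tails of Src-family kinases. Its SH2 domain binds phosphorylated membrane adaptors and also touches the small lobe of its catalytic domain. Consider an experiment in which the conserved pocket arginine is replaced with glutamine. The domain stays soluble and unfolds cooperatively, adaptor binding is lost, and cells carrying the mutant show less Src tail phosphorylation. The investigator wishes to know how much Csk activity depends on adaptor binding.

The customary reading assigns the whole decrease to the missing adaptor. It assumes that the substitution spares the neighbouring activating surface, which cooperative unfolding cannot establish.

To examine that surface, label both versions of the SH2 domain with ¹⁵N and acquire ligand-free ¹H-¹⁵N HSQC spectra in identical buffer, at equal temperature and concentration. Combine the shift differences of each assigned amide as Δδ = √[ΔδH² + (0.14 × ΔδN)²]. The many peaks that hardly move define the background. Residues exceeding it by about two standard deviations, or losing their signals, are plotted on the active structure.

Their location governs the conclusion. Perturbations limited to the pocket support a selective loss of binding. Perturbations at the catalytic-domain contact mean that interface damage might account for any share of the decrease, including none, since charge changes alone can shift peaks. Such a mutant shows only that an intact pocket is needed. Other substitutions should then be screened, or purified wild-type enzyme assayed with and without ligand. This complication has little direct precedent and must be tested in each case.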